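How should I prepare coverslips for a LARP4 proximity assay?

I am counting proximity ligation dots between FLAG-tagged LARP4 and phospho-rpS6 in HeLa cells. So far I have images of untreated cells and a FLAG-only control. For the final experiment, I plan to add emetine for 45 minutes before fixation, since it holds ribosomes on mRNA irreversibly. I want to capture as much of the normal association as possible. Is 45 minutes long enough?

That treatment could cost you dots. A ribosome can stay on its mRNA while a regulator that needs ongoing translation leaves. Emetine can lower this kind of signal, as can an hour of cycloheximide at 200 µg/ml. Both can also raise eIF2α phosphorylation, a marker of initiation arrest, so irreversibility is a poor reason to pick a drug.

Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix promptly. Run vehicle coverslips alongside, because fixation alone may be enough. Using dots per cell, calculate (treated − FLAG-only)/(vehicle − FLAG-only). Blot matching wells for phosphorylated and total eIF2α, and check LARP4 and phosphorylated and total rpS6, since epitope levels affect counts.

Keep the treatment if the ratio is close to one and eIF2α phosphorylation matches vehicle. If either test fails, use less drug, less time or no drug.

The evidence for these conditions is limited to one protein, so do run those checks for LARP4. A very short emetine pulse might work, but it would have to pass them too.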